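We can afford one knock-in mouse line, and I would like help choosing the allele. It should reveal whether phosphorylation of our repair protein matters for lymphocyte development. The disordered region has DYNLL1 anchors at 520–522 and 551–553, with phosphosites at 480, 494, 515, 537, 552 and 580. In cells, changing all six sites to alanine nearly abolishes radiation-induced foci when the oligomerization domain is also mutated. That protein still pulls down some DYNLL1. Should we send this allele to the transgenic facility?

First separate the sites that DYNLL1 is likely to touch from those it is not, and hold the order until you have tested them apart. DYNLL1 holds about eight residues, so protect each anchor, at least five residues before it and a small margin after it. That gives roughly 515–524 and 546–555. Site 552 is within an anchor, and 515 is also inside a footprint, although it is easily overlooked.

Alanine at either position could loosen binding regardless of phosphate, and the two defects can add up. With oligomerization disabled, a partial loss may be enough to abolish foci, so your residual pull-down does not clear the allele.

1. Build the main construct with alanines at 480, 494, 537 and 580 only. Do not assume that conservative replacements or changes to neighbouring kinase-recognition residues are safe inside the footprints.
2. Build separate constructs changing 515 alone, 552 alone, and both. Keep 515 unchanged when testing the second motif by itself.
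3. Compare foci and DYNLL1 binding with the parent and a control lacking both anchors, at matched expression. Use the oligomerization-defective backbone, because an intact domain can conceal the defect. Quantify partial binding losses.
4. Measure binding before and after irradiation. If the parent's binding is unchanged, direct damage to the binding site becomes the likelier explanation for a mutant's defect.
5. Compare binding of unphosphorylated wild-type and mutant fragments in vitro, where a difference cannot come from missing phosphate. This check matters because the evidence for the flanking effect is narrow and its mechanism is inferred.

If the four-site mutant loses foci but binds normally, it is your better candidate. If it works, those sites are dispensable for foci, while phosphorylation at 515 and 552 remains unresolved. If foci fail only when binding falls, the six-site mouse might simply model weak DYNLL1 binding, and I would not order it on this evidence.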